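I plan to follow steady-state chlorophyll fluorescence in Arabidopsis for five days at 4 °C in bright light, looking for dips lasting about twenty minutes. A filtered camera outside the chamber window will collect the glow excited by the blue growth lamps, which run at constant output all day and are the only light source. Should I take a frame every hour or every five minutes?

Heat from a busy camera is the usual worry, but yours sits outside the chamber.

A subtler question arises whenever living material is read repeatedly: does each reading do something to it? If so, even the controls are treated. Calcium indicators, for example, can make the mouse neurons they report on more excitable. In chilled Arabidopsis, giving saturating pulses more often than hourly can inhibit the plants, possibly because damage outpaces repair, and long dark interruptions can stress them too.

Both effects require the measurement to change the light on the leaf. Your camera only collects what the leaves are emitting anyway, so the plants have the same day however many frames you take.

Choose the interval from the kinetics, then. Hourly frames would miss most twenty-minute dips, so record every five minutes and get about four points in each.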